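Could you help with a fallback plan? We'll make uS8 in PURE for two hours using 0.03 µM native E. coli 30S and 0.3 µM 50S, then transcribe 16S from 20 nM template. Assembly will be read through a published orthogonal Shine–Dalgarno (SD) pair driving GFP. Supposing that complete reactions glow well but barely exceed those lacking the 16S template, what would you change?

A signal that survives removal of its intended source points to another source. When that other source is far more efficient, it needs only an occasional mistake to dominate the measurement. Your native subunits would be the likely readers of the GFP message, and you could waste weeks adjusting assembly conditions while they hid the result.

Confirm this first, since published SDs are silent in some labs and give about 10% of normal expression in others. With only native ribosomes present, divide your reporter's output by that of a normal-SD reporter, and run a blank with no 16S of either kind.

If leak is there, one remedy is to complement both the standard strong SD and the native anti-SD. Check antiparallel pairing, retain the start-codon spacing and supply purified bS1. Leave the uS8 gene's SD normal. New subunits may read that message too, because the exclusion only has to work against native ribosomes on the reporter. Leak can fall to background, roughly 2%, with better discrimination, but some pyrimidine-rich sites remain very active, so measure the new reporter against your native ribosomes too.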